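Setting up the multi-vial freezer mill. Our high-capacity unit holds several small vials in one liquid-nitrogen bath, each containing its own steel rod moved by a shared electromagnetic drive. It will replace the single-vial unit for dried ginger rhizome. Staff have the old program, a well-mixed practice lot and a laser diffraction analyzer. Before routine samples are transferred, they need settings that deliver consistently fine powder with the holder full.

1. Fill every vial to its working mass. The best setting may shift with vial and load, so the old program needs rechecking.
2. Hold timing at 5 minutes of precooling and four 3-minute cycles with 1-minute rests, so that timing cannot confound the comparison.
3. Run fresh sets at 8, 10, 12 and 15 per second, as the unit permits. This step matters most. The rods are still moved magnetically, so the highest rate may produce particles around twice as large as a middling rate does.
4. Calculate D[3,2] = 1/Σ(vᵢ/dᵢ), where vᵢ is the volume share at diameter dᵢ, and pick the rate that minimizes it. Review the 90th-percentile diameter too, because this mean can hide leftover grit.
5. Now test cycles of 1 to 5 minutes and retain the briefest that reaches the plateau. Timing comes second because prolonged grinding may never undo a poor rate choice.
6. Repeat the selected rate and those on either side with new fills. Support for these starting values is limited, and your repeats establish whether they suit this unit.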